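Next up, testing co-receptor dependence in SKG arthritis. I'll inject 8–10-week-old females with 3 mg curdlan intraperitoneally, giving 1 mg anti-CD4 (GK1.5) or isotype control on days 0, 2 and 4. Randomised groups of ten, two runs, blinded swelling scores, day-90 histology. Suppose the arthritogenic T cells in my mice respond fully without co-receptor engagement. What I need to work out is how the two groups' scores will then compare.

The tempting prediction is that T cells which do not need CD4 engagement will ignore the antibody, leaving the two groups equally arthritic. That requires the antibody merely to block CD4. GK1.5, however, is a rat IgG2b that depletes CD4-bearing cells in vivo, and three 1 mg doses are far above what is needed for near-complete depletion from blood and lymphoid organs. A cell is removed because it displays CD4, whether or not its receptor needs CD4 to signal.

SKG arthritis is driven by CD4 T cells, so this regimen removes the pathogenic population just when curdlan should be activating it. Curdlan can still cause mild early swelling through innate pathways, but that will not substitute for T cells in sustaining destructive arthritis. Regulatory T cells are also lost, though this is unlikely to worsen disease while the effectors are absent.

Recovery before day 90 is a further consideration. This much antibody should suppress CD4 numbers for weeks, after which surviving cells and new thymic emigrants will gradually repopulate. Some late arthritis is possible, but it would start well behind the controls and after the strongest curdlan stimulus has passed.

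The GK1.5 group should therefore score much lower than the isotype group, with absent or markedly delayed arthritis and probably less damage at day 90, even though the T cells are co-receptor independent. Co-receptor-dependent cells would give the same result, so this comparison tests only the need for CD4 cells. Testing engagement calls for a non-depleting blocker, such as YTS177 or Fc-silenced GK1.5, with receptor occupancy and preserved T cell numbers confirmed using a non-competing CD4 clone or CD3-positive, CD8-negative gating. Antigen-presenting-cell-driven responses measured in vitro with and without anti-CD4 Fab would provide a complementary test.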